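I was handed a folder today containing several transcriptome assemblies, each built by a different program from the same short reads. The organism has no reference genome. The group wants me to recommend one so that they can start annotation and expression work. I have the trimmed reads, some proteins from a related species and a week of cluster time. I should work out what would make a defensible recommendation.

My first impulse is to take the top RSEM-EVAL score. But that mostly means voting for completeness, since its size penalty won't reliably keep out duplicates or bad joins. Switching to TransRate would just mean voting for clean contigs, however broken the genes. I could get nearly opposite answers from the same folder.

So I need both, with one read set and a common 200-base minimum. They might agree. Other people's experience is mixed, and I won't know until I rank these files.

Would a BUSCO cutoff settle it? No, because duplicated genes count as complete. I'll keep the four categories apart. For full-length recovery, I'll use complete BUSCOs and count the relative's proteins that one contig almost covers. For redundancy, I'll compare duplicated BUSCOs and uncovered bases across candidates.

Anything plainly patchy goes, and the leanest of the similarly complete remainder stays. If that is still swollen, I'll cluster it and confirm that whole genes survive, without panicking if RSEM-EVAL drops. I also need to look for contigs joining unrelated proteins. My recommendation will show both scores and what I gave up.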